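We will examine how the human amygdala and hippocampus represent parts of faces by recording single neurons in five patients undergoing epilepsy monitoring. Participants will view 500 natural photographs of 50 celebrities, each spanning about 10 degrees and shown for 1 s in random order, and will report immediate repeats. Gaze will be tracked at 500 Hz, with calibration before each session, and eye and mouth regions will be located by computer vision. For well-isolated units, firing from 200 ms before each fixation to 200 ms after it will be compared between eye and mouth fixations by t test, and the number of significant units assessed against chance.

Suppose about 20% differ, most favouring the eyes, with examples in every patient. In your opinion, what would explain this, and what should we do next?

At a threshold of 0.05, about 5% of units should pass by chance. With a reasonable yield, 20% is well beyond that, and examples in every patient argue against one unusual electrode. Eyes and mouth will lie roughly three degrees apart, comfortably above ordinary tracking error.

Could the neurons simply be following brightness, given that eye regions are often darker? That would require many of them to respond strongly to modest local luminance differences. Such responses are typical of early visual pathways, but amygdala and hippocampal neurons receive highly processed input and are driven much more by content and relevance. The photograph also stays unchanged during these small gaze shifts, while lighting, skin tone, makeup and visible teeth vary the eye–mouth difference across 500 images. Brightness is therefore an unlikely explanation, and it does not justify replacing the natural photographs.

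The next step is to characterize the effect. Report proportions and effect sizes by structure and patient, confirm each unit's preference in held-out trials, and plot its time course relative to fixation and image onset, comparing fixations made at similar times. Then ask whether the same cells carry information about identity.

The most reasonable reading is that a subset of these neurons is modulated by which facial feature is being fixated or targeted, with a bias towards the eyes that fits their importance for recognition and social attention.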